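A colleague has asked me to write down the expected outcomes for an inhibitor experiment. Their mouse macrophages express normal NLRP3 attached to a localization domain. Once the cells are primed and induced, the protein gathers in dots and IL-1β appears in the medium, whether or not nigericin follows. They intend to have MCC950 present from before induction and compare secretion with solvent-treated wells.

The dots and secretion without nigericin catch my attention, because they suggest that the scaffold itself activates NLRP3. I would otherwise predict a full block, but forced clustering seems to loosen the closed shape that MCC950 maintains, however early the drug arrives. I will predict little or no inhibition, tentatively, since few fusions have been examined. I will ask for parallel oridonin and CY-09 dose series, normalized to solvent, plus nigericin-stimulated unfused NLRP3 to verify the MCC950. Those two drugs should still work, so a flat MCC950 curve would not persuade me that NACHT is bypassed.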